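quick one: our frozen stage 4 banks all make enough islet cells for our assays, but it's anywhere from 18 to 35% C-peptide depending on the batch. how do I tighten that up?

That spread is normal for this differentiation, and since every bank gives you enough cells, I wouldn't change the recipe. The easiest fix is to make one large bank, or pool vials from several banks of the same line at thaw, and use that for a whole study.

If you want it tighter, first thaw your best and worst banks side by side, two or three vials each, and stain them together. If the ranking holds, the difference was there at freezing. If it doesn't, look at the thaw, later culture or staining. I'd work through these in order:

1. Standardize the progenitors going in. Keep starting density, passage range and harvest day fixed, and bank only runs with at least 80–85% endoderm and roughly 50% PDX1/NKX6.1. Test one vial through to C-peptide, because those markers don't fully predict yield.
2. Make recovery consistent. Freeze at the same cell concentration, keep time in DMSO short, thaw into 10 µM Y-27632 for the first day, and seed by live count. Aim for viability above 80%.
3. Control density or aggregate size at induction. Microwells at about 1,000 cells per aggregate are a reasonable starting point if you already work in 3D.
4. Hold reagents steady. Reserve lots of albumin and supplements, use single-use aliquots of retinoic acid and other small molecules, and feed at consistent times.
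5. Check the measurement. Use the same harvest day, dissociation time and fixable viability dye, and include an aliquot of one fixed reference sample in each flow run.

If your assays need a more uniform composition, dissociating and reaggregating at the final stage often enriches endocrine cells, and CD49a sorting enriches beta cells further, although both cost you cells. Otherwise, normalize secretion to insulin content or beta cell number, keep treatments and controls within the same batch, and repeat key findings in a second bank.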